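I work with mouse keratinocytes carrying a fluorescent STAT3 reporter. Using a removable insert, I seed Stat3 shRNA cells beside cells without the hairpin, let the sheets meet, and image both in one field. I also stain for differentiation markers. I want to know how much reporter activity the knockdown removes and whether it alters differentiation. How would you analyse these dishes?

Set up separate dishes in which a non-targeting hairpin replaces the Stat3 hairpin, and use them as your baseline for both sheets. Match density, timing and exposure. Divide each sheet's background-subtracted signal by that of the corresponding control sheet, and compare differentiation the same way.

The reason comes from the fly wing disc, where JAK/STAT suppresses expression of its ligand, Unpaired. Knocking down STAT or its receptor anteriorly increases ligand output, and untouched posterior cells signal above normal, enough to adopt another fate. A side-by-side comparison then exaggerates inhibition and can assign a phenotype to the wrong cells. A truncated receptor that sequesters ligand avoids this, so the reagent decides what bystanders experience.

That does not establish the same loop in keratinocytes. Measure transcripts for likely ligands, such as IL-6 family cytokines, in knockdown and control cells, and plot the neighbours' reporter against distance from the junction. If ligand and neighbour activity rise, try a ligand-binding, signalling-dead receptor and verify that it spares them. If the neighbours match controls, your within-field comparison is reasonable.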